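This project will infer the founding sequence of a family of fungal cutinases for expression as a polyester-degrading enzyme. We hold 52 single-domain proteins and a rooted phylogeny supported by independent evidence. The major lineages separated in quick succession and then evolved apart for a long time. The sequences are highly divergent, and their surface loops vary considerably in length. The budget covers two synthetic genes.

We will choose the aligner for its performance at the root. Giving our phylogeny to PAGAN seems natural, but in divergent, indel-rich, star-like families, a correct guide tree can worsen the root while improving most other nodes. Clustal Omega shares this unexplained behavior, whereas PRANK benefits throughout.

1. We will estimate tree height, shape and gap frequency from a preliminary alignment. Aligner choice matters most as height reaches about one substitution per site and indels approach 0.05 per substitution. At twice that height, or at about 0.125 indels per substitution, no aligner is likely to give a usable root.
2. We will make the primary alignment with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which suits one domain and tends to recover roots better than phylogeny-aware programs.
3. We will make a second with PRANK, supplying our tree, because it balances insertion and deletion errors well. Any PAGAN or Clustal Omega run will build its own guide tree.
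4. We will analyze each untrimmed alignment by marginal reconstruction with likelihood-based indel inference, always on our trusted tree.
5. We will mark disagreements as uncertain and distrust any ancestor much longer than its alternative or living cutinases. Splitting homologous residues into separate columns appears more harmful than merging unrelated ones, probably because extra columns become false ancestral residues. We will measure the ancestors themselves, since alignment length does not predict their length.
6. To settle a close choice, we will simulate families on our tree with plausible indel rates, run both pipelines, and align each inferred root to the true one. Accuracy equals 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. We will score the root alone, because averages can hide its failure.

These preferences come from limited simulations on known, clock-like trees and may differ for real cutinases or newer software.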